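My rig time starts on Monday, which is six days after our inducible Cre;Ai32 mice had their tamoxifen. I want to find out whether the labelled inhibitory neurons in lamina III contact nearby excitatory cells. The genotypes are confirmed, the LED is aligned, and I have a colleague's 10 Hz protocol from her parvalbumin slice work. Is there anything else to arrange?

Move the booking to at least three weeks after tamoxifen. On Monday, light will probably produce only tiny, subthreshold responses, making connected cells seem unconnected. Evidence for that delay is limited to one line, so begin by confirming that your labelled neurons spike from rest under your LED.

Try 0.1, 2 and 10 Hz, and search for targets only at a frequency they track reliably. Parvalbumin cells can manage 10 Hz in slices, but other populations in other setups struggle at 2 Hz even with lifelong expression, for reasons not yet established.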